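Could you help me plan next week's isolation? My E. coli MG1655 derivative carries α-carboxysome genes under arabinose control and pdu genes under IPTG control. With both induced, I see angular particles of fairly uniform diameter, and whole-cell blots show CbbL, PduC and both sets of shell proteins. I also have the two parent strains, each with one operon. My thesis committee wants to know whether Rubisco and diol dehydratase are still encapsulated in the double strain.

The enzymes you find in a microcompartment preparation depend on how you made it. Carboxysomes and Pdu compartments can match in diameter and exchange shell proteins, yet each standard purification may return only its own enzyme activity. One isolation therefore cannot be trusted to answer your committee.

Begin by halving the induced culture while the cells are intact. Give one half the complete carboxysome protocol and the other the complete Pdu protocol. Keep their buffers, lysis methods and spins as written, because we do not know which differences matter. Treat both parents the same way to measure carry-over and test selectivity, which still needs verifying outside Salmonella.

Next, assay Rubisco and dehydratase in every preparation, probe for both shell families and inspect the particles by electron microscopy. Either activity may be lower than in its parent, with dehydratase per milligram perhaps down by half. Before reporting an enzyme as unencapsulated, account for it in the lysate and side fractions.

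Finally, image the two cargoes in different colours in whole cells, since selective isolation cannot rule out particles holding both.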